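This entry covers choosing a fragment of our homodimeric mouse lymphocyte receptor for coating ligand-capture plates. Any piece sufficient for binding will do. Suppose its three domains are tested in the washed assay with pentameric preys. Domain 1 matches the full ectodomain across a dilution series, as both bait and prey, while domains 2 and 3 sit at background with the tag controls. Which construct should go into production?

Domain 1 already performs as well as the full ectodomain on the plate. Blank wells can mislead when they are used to exclude domains of a dimeric receptor, or to argue for a site spanning several. This choice rests on a positive result.

1. Record domain 1 as sufficient for binding, since it works alone in both orientations.
2. Enter domains 2 and 3 as "binding not detected in the plate assay". They need no follow-up, because one working fragment meets the aim.
3. Scale up domain 1 and coat the plates with it.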